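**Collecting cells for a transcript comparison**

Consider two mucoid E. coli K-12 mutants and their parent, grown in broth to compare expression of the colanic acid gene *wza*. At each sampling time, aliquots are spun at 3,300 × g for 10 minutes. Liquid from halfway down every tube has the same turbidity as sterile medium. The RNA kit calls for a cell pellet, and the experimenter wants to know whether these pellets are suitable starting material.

Use the pellets and follow the kit's normal procedure. Harvesting becomes unreliable when capsule anchored to cells keeps them suspended, so that part of the population is discarded in a cloudy supernatant. Colony appearance cannot exclude that possibility, since such strains may look only slightly mucoid. Here, however, every supernatant reads the same as sterile medium. The cells have sedimented, and the pellets represent the cultures. Remove the liquid, extract the RNA, and compare *wza* by RT-qPCR, expressing each result relative to 16S rRNA and then to the parent.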